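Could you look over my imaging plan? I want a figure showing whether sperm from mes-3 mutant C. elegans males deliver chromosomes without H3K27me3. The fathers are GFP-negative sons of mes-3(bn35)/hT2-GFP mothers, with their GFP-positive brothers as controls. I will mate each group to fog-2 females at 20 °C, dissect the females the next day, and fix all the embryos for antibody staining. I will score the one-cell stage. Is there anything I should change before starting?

Your measurement ends at the one-cell stage, long before an offspring could prove fertile or sterile. That settles the choice of mothers.

The choice would need more care if you were scoring adult fertility. Sterility from unmarked sperm reportedly requires mothers that are both mes-3/+ and homozygous for fem-2(ts), and the working protocol feminizes them at 24 °C and rears their offspring at 15 °C. Fertile offspring from fog-2 mothers would therefore be inconclusive. The marks that sperm deliver, however, are set in the father. Your females only need to supply normal oocytes and no sperm of their own, so keep fog-2 and 20 °C.

1. Pick females as L4 larvae so that they are virgins, and sort the males by GFP.
2. Set up mutant and control matings side by side, with several males per female.
3. Dissect and fix both groups in the same session.
4. Stain for H3K27me3 and DNA using one batch of antibody, and include a slide without primary antibody to judge background.
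5. Choose embryos in which the two pronuclei are still distinguishable, using only the DNA channel. Before migration, the oocyte pronucleus usually lies nearer the polar bodies.
6. Image with fixed settings that avoid saturation, and code the files so that you measure them blind.
7. Subtract background, then divide the paternal signal by the maternal signal in each embryo. The maternal chromosomes show that the antibody got in.
8. Repeat with independent matings, and compare the ratios between the two kinds of father.

If paternal staining is clear in controls and undetectable with mutant fathers, while maternal staining is present in both, you can conclude that the mutant sperm delivered chromosomes without detectable H3K27me3.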